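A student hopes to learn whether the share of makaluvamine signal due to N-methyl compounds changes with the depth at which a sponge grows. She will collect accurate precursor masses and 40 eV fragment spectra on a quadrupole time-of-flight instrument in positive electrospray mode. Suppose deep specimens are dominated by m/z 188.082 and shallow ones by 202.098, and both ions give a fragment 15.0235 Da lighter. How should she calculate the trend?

Most people would sum every peak that loses methyl and divide by the total makaluvamine signal.

Question 1: What would that calculation miss?

It could erase a real depth trend. With this instrument type, mode and energy, makaluvamine I (m/z 188.0818) gives up •CH₃ and CH₄ although it contains no methyl group. Deep sponges full of it would score as heavily methylated.

Question 2: How should she classify the peaks?

She should calibrate, then run makaluvamine I and N-methylated makaluvamine A at her settings. Either loss from I rules that evidence out. She should identify sample peaks by precursor formula together with a matching reference spectrum. Protonated A and its isomer C both lie at 202.0975, one CH₂ above I, so mass alone cannot name the shallow compound.

Question 3: What goes into the depth plot?

For each sponge, she divides the area of confirmed N-methyl peaks by the total makaluvamine area. Peaks with nothing but methyl loss in their favour stay out of the numerator, and she plots them as a separate, unassigned share.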